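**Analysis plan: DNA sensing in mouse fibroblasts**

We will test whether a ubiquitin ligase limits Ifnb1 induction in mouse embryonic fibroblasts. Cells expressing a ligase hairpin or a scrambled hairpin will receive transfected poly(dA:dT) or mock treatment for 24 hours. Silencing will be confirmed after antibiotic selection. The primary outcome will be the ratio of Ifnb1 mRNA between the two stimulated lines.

Confirmation after selection comes before the cells meet any poly(dA:dT). In tamoxifen-resistant T47D and MCF7 cells, this stimulus partly or fully restores hairpin-silenced FGFR1 mRNA without altering it in controls. That is unproven for our ligase in fibroblasts, so we will check.

We will quantify ligase mRNA in the harvest RNA of all four groups and calculate the hairpin-to-scrambled ratio within each treatment. If depletion is equally deep after stimulation, we will interpret Ifnb1 normally. If the ratio rises toward 1, we will classify an unchanged Ifnb1 response as inconclusive.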